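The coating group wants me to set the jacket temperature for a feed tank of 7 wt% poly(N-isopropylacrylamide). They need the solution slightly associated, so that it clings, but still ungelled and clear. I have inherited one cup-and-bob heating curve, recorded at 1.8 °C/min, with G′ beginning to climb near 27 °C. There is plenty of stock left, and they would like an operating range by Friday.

Their window lies between the pre-gel upturn and gelation, and may span only a couple of degrees. This quick ramp could place its lower edge too low, perhaps through a sensor trailing the solution, leaving the tank unassociated. Findings vary between setups, so I must establish our direction myself. I will ramp fresh aliquots at several rates from 2 down to 0.2 °C/min, check the liquid with a thermocouple, and take the slow-rate plateau as the lower edge. The upper edge comes from isothermal sweeps, where tan δ loses its frequency dependence.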